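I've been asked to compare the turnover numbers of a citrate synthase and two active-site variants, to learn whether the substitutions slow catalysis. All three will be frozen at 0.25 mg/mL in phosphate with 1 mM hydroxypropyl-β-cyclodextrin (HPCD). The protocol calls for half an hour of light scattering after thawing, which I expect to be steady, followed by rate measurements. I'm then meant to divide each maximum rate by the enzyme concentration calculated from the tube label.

I must measure how much enzyme is still dissolved before I divide by anything. Turnover number is Vmax divided by active-site concentration, so a variant that loses half its protein to inactive precipitate would look half as fast with no change in its chemistry.

Steady scattering won't validate the label. Aggregates formed in the freezer can dominate the signal and simply stay the same size. With glutamate dehydrogenase in phosphate, this very dose of HPCD hides near-total loss, and protection requires 75 mM. Low doses do help some other proteins, so I have to find out for each of mine.

I'll start by reserving never-frozen material from all three preparations. Then I'll freeze small portions without additive and with HPCD at 0.2, 1, 10, 50, 75 and 100 mM, plus a parallel sorbitol series, where 50 mM is a sensible first guess. Every condition gets a matching unfrozen control.

Once they thaw, I'll centrifuge them and take supernatant absorbance at 280 nm. With that as A and the control as A₀, the loss is 1 − A/A₀. For the working stocks, I'll take the lowest dose that prevents precipitation of all three, so that the kinetics share one buffer.

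The scattering run can stay as a check on growth. An unchanging micron-scale population at the first time point would be a warning, whatever the number-weighted distribution shows, since that favours small particles.

Dissolved enzyme might still be damaged. I'll use sedimentation velocity to catch small aggregates, circular dichroism to check folding, and a comparison of activity per milligram with each protein's own unfrozen control.

Finally, I'll run the kinetics on cleared supernatants and calculate active-site concentrations from their measured absorbances. I'll attribute a lower turnover number to a substitution only when it persists on that basis and the thawed variant matches its unfrozen control.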